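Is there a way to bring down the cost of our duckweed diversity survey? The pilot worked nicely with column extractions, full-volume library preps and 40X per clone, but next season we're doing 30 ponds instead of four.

Yes, and the biggest saving is usually to avoid sequencing the same clone deeply many times. Duckweed ponds often hold only a few genotypes, so screen everything at 2–3X, group the clonemates, and take one representative of each to about 20X using the same library. Downsample your pilot reads first to confirm that shallow data separate your clones, especially in Spirodela, where diversity is very low.

Library preparation then becomes the main expense. Tagmentation preps generally work well at half or quarter volume, and magnetic bead or CTAB extractions in plates can replace the columns. Try the cheaper protocol on eight to twelve pilot clones, including a few duplicates to show how different identical clones can look through error alone.

For sampling, I'd start with eight to ten well-spaced fronds per pond, or more if the pilot ponds were rich in genotypes. Grow each up from a single frond and rinse well, so you aren't paying to sequence algae, and keep the cultures alive until the data are back.

If most pilot samples were distinct, skip the screen and sequence everything at about 5X, using genotype likelihoods. If you only need clone counts, or have a large genome such as Wolffia's, get a quote for GBS too.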